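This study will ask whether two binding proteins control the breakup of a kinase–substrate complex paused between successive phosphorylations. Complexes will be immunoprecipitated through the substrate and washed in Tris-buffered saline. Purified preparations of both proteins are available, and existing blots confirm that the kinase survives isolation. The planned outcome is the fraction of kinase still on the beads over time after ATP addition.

Regulation will be judged after ADP preloading. Washing can empty the catalytic pocket, letting ATP skip a normally slow, regulated exchange and concealing the proteins' contribution.

Half the beads will therefore receive 10 µM ADP in 10 mM MgCl₂ until ATP-only release bottoms out, while half receive magnesium alone. Without further washing, we will add buffer, 100 µM ATP, regulators, or both, using one ADP-to-ATP ratio. Release that loading suppresses and regulators restore will count as regulation, although it only indirectly implicates exchange. We will seek lost partners if loading has no effect.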